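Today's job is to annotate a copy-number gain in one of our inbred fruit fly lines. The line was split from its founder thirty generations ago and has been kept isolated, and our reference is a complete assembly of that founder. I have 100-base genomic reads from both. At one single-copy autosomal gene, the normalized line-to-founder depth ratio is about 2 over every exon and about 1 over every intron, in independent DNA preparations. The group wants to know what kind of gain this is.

I should annotate this as a new retrocopy and do the routine insertion checks with the reads I have.

Exon-only excess is ambiguous when a copy might be old enough for its introns to have diverged beyond short-read alignment, as on a long-established B chromosome. This gain arose within thirty generations from a genome we have fully assembled. A complete duplicate that young would have practically identical introns, and their depth would have risen along with the exons. Flat intron depth here means that the extra copy lacks them, so I have no reason to order long reads to search for hidden introns.

Using the exon ratio, 2R − 2 gives about two extra copies per diploid genome, consistent with one homozygous insertion. I will confirm that founder depth is normal there, then collect exon-exon junction reads to document the structure. Mates mapping elsewhere may locate the insertion site. My entry will describe a recent retrocopy and make no claim about whether it is expressed.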